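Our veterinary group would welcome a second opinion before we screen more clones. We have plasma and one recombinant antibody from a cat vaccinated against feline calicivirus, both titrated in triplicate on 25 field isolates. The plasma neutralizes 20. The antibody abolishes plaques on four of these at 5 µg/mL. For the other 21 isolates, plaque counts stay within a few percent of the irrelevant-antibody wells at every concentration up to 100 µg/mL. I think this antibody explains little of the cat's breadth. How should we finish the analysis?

Your interpretation fits the data, and a standard IC50 analysis will serve.

Poor IC50 coverage can be deceptive when the supposedly resistant isolates show a real dose response that stops short of halving the plaques. In that circumstance, rescoring at an absolute IC20, backed by control antibodies, can uncover a match with plasma. Your 21 isolates stay at control counts throughout, however, and the other four are neutralized completely. A lower threshold would have nothing to recover.

I would proceed as follows.

1. Convert counts to percent inhibition as 100 × (1 − test plaques/virus-only plaques). Fit the four responding isolates to obtain IC50 and IC80, and enter the others as greater than 100 µg/mL.

2. Derive plasma ID50 values from the dilution series, retaining the positivity cutoff you originally chose.

3. Lay out the overlap. Four isolates are neutralized by both samples, 16 by plasma only and five by neither. The antibody therefore covers a fifth of the plasma-sensitive isolates.

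4. Compute the Spearman correlation of IC50 with ID50, placing all resistant isolates together at the lowest potency. With 21 ties, the coefficient will say little, so base your conclusion mainly on the overlap.

5. Give the greatest inhibition observed for each isolate next to the breadth figures. Readers can then see that your negatives are truly flat.

6. If characterized variants lacking this epitope are already available, compare plasma titers on them and their parent strains. Retained activity would be independent evidence that the plasma relies on other antibodies.

You can report that this clone is narrow and does not account for most of the plasma's range. These data do not tell you whether the remainder comes from one broad antibody or several narrow ones. Go ahead with the additional screening, and use a few of the 16 plasma-only isolates in the first round, since they directly select for the activity you have yet to explain.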